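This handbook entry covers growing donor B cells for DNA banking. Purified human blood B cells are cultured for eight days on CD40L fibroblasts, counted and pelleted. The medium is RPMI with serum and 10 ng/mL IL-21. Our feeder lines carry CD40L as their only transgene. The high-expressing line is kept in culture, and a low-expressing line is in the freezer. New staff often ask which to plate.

Use the high-expressing line that is already growing.

1. Plate it at the usual density. Strong CD40L becomes a survival problem when IL-4 accompanies IL-21, but neither this medium nor these feeders supply IL-4, so there is no reason to thaw the weaker line.
2. Add the B cells and feed with the listed medium, because IL-21 alone supports vigorous expansion on these feeders.
3. Count live B cells on day eight and pellet as normal. Donors vary, so the count determines how many pellets you can bank.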